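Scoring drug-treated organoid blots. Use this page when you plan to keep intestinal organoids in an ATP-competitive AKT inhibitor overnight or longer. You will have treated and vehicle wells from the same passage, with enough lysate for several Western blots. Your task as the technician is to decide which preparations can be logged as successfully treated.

1. Pilot the intended exposure about three separate times, measuring viability too. Long treatment weakens the total AKT band in some cell lines, so be prepared for it in organoids. Rejecting every lane with less AKT could waste good preparations.

2. Probe total AKT, pAKT, pS6, pPRAS40 and actin. PRAS40 is a direct AKT substrate and backs up S6, which also answers to other pathways.

3. Check loading with actin, because a band that the drug can change is a poor guide to how much you loaded.

4. Calculate (target/actin in treated wells) / (target/actin in vehicle wells). Avoid scoring on pAKT/total AKT alone, as the same pAKT over half the AKT looks like a twofold rise.

5. Take your thresholds and the expected pAKT direction from the pilots. This drug class usually pushes pAKT up while blocking the enzyme, but there are exceptions.

6. Begin with a rule that accepts either steady or diminished total AKT. Log a preparation as successful when loading is even and both pS6 and pPRAS40 fall past your thresholds.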